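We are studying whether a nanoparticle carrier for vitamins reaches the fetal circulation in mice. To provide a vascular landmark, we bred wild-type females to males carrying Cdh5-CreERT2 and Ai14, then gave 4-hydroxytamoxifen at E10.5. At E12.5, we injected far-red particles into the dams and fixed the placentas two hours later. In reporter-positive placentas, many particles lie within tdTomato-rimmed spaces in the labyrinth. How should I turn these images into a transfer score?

The natural first move is to count particles inside red rims as transferred. That would include particles that never left the mother's blood. Your pulse labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I as well as fetal endothelium, so both circulations have red borders. Using wild-type mothers does not prevent this, because trophoblast belongs to the conceptus.

1. Image particles and tdTomato by confocal microscopy with MCT1, which marks layer I, and MCT4, which marks the unlabeled layer II.
2. Confirm fetal vessels with Endomucin on adjacent sections. Lumens on the MCT1 side of the paired bands are maternal.
3. Without consulting tdTomato, assign each particle to maternal lumen, barrier tissue, or fetal lumen. Record unresolved particles separately.
4. For each placenta, divide particles in confirmed fetal lumens by the fetal lumen area examined.

Particles in red cytoplasm may have been taken up by trophoblast, so they do not demonstrate crossing either. Support for this labeling pattern is still modest, so inspect the reporter against both markers at your own dose.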